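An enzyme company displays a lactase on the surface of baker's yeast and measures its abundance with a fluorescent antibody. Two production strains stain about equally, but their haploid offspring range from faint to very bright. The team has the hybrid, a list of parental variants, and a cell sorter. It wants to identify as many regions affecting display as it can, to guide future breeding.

**Question 1. Why might sorting these offspring immediately miss many loci?**

Similar parents can carry many increasing and decreasing alleles. After one meiosis, neighbors usually stay together, so opposing effects cancel. In theory, equal opposites that recombine 5% of the time show only a tenth of their effect, and three meioses nearly double that. Extra recombination therefore increases the number of detectable loci as well as their resolution. Extra sorting mainly amplifies what is already exposed.

**Question 2. What should the team do, and what can it skip?**

It should sporulate the hybrid, then complete two rounds of spore isolation, random bulk mating, and sporulation. Populations must stay large and unselected, since early selection could discard alleles along with their neighbors.

Next, it should collect over a million haploids of one mating type, stain them, and sort about 100,000 from each 5% tail of size-corrected fluorescence. Ideally, each pool is regrown for about 20 hours, restained, and re-sorted in its own direction, twice. If time runs short, these repeat sorts should go before any meiosis does. Both pools are sequenced, along with controls taken before and after a sort that ignores fluorescence.

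**Question 3. How should loci be called and checked?**

At each variant, compute G = 2Σ O ln(O/E) from observed and expected counts in the allele-by-pool table. Give G the sign of the frequency difference to keep opposing neighbors distinct. Smooth with a tricube kernel over roughly 40 kb, and call maxima and minima. Choose a threshold at which control peaks divided by experimental peaks gives an acceptable false discovery rate. Compare overlap with an independent replicate against permuted peak positions.

Evidence for cancellation is indirect, and results differ among labs. The team should test the benefit against a one-meiosis population, expecting less if a few large, unlinked loci dominate.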